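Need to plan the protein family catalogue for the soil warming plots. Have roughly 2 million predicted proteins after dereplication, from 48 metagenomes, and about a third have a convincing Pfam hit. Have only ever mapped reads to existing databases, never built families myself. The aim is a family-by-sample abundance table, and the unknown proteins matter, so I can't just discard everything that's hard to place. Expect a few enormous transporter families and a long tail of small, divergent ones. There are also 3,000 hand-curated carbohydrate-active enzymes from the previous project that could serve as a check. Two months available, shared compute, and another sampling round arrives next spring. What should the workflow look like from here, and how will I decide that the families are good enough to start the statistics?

I'll cluster everything by sequence and annotate afterwards, so the unknowns stay in. In weeks one and two, I'll pilot MMseqs2 at 30, 40 and 50% identity with 80% coverage of both sequences, including the curated enzymes. Partial genes get assigned afterwards, using coverage of the shorter sequence.

Weeks three to five go on the full run, building profiles and cautiously merging divergent clusters through profile searches. Oversized transporter groups can be split separately with MCL, starting at inflation 2. If curated families still fragment badly, DIAMOND in very-sensitive mode plus MCL is my fallback. Singletons keep their own IDs.

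In weeks six and seven, I'll map reads to the nucleotide gene catalogue and sum by family, keeping raw counts for count models and length-normalised values for description. Week eight is slack.

I'll tune on half the enzymes and test on the rest, scoring splitting and merging separately at domain level. My working targets are about 95% purity, consistent Pfam architectures, and similar assigned-read fractions across treatments. Since the enzymes won't represent the unknowns, I'll also inspect a few dozen unannotated alignments. If sample ordinations hold across neighbouring settings, I can freeze the catalogue before testing warming effects, filtering on prevalence only then.

Saved profiles and stable IDs will let me assign next spring's proteins and cluster just the leftovers.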